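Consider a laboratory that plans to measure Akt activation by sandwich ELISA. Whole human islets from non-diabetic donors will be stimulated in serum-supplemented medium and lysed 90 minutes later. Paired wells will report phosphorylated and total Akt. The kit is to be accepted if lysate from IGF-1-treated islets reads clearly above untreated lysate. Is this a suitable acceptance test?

This test could reject a good kit. In these cultures, IGF-1 alone can leave phospho-Akt unchanged, although IGF-1 plus MSDC-0160 raises it at Thr308 and Ser473. The reason is unknown, and findings vary among laboratories, so verify the behavior locally. Prepare lysates after vehicle, each agent and both, and compare phospho-Akt/total Akt within each of several donors. Keep the original test if IGF-1 works reproducibly. If all lysates read flat, check ligand and kit with cells known to respond. If only the combination gives a rise, use that lysate as the acceptance control.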